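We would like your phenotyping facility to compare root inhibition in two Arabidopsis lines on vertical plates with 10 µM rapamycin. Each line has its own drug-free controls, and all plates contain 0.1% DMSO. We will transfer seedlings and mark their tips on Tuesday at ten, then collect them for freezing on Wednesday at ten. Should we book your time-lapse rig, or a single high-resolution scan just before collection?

Most people would first ask whether DMSO slows the roots, but your matched controls account for that.

What caught my eye was judging a response from one final image. When an effect wears off partway through an experiment, the unaffected time dilutes it. That can happen with 10 µM rapamycin on plates, where inhibition may disappear after one or two days, possibly through precipitation. In a six-day assay, we would therefore mark tips daily and compare lines while the drug was still working.

Such dilution needs a stretch of recovered growth inside the measured interval. Your seedlings come off after 24 hours, so your total is already the first increment that daily marking would provide.

Book the single scan, with a ruler in the frame. We will trace each root from mark to tip, divide each line's treated mean by its own control mean, and compare the lines using replicate plates.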